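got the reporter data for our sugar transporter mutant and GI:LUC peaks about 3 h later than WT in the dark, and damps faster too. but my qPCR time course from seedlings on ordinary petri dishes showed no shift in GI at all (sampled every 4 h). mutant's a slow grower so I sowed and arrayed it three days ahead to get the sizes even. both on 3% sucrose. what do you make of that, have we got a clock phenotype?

Possibly, but I wouldn't call it yet. Your mutant spent three more days in the wells, and that's my first suspect. On 3% sucrose, extra light/dark cycles there can weaken the rhythm in darkness and delay it by roughly an hour each over the first few days, enough to explain your whole shift and its absence on petri dishes. It's unclear whether confinement or age is responsible, and your mutant was older too.

The next possibility is a real phenotype that the qPCR missed. Sampling every 4 h can hide a 3 h shift, especially over one cycle, and if you harvested in light or light/dark cycles it wasn't the same test. Sucrose sustains GI rhythms in darkness, so a transporter mutant could plausibly have a defect only there. Third, fast damping on a falling baseline can distort peak estimates, so check the individual traces after detrending.

To separate these, sow and array both genotypes on both schedules, three days apart, and read all four groups together, intermixed at 24 seedlings each. Keep the medium volume, seal and luciferin timing identical, and record for four or five days. Count failed fits too, since dropping them hides the weakest rhythms. If the early wild type also peaks late and damps, it's the head start. If the mutant is late on both schedules, you probably have a phenotype. A second plate, sown on the two dates but arrayed on one day, will separate age from time in the wells. Photograph the plates first so you can check whether size predicts phase. In future, give any head start on the growth plates, array everything together late in the light period and record from that dusk.

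If the difference holds in three runs, see whether the gap grows each cycle, meaning a longer period, or stays fixed, meaning a phase shift. Then compare 3% sucrose with equimolar sorbitol or mannitol (about 88 mM), in constant light as well as darkness, to test sugar dependence. Make sure both genotypes carry the same reporter insertion, ideally as siblings from a cross.

For independent confirmation, repeat the GI qPCR alongside CCA1 on matched seedlings, every 2 h through the second day of darkness.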